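Translation in red cell precursor lysate is meant to supply fresh protein for experiments. The lysate's enzymes may also phosphorylate that protein, giving it a head start toward a form that resists destruction, so a later assay underestimates its degradation.

An aryl azide is meant to wait for its click reaction partner. At millimolar levels it can instead react with an especially reactive protein cysteine, creating new masses. Each reagent does more chemistry than it was chosen for.

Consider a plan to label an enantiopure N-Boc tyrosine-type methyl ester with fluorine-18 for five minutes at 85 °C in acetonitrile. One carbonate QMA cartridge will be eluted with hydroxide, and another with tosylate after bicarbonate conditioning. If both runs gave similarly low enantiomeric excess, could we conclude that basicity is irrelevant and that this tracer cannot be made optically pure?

The comparison assumes that one mixture does nothing beyond its assigned reaction, leaving other susceptible groups untouched. Yet the tosylate eluate has a hidden activity, as the lysate does: it contains basic anions displaced from the resin. The alpha proton is probably the unintended target, as the cysteine is. Both runs therefore contain base and generate the wrong enantiomer, and we might abandon an attainable tracer.

Neither conclusion follows. Tosylate barely protects this precursor, and bicarbonate conditioning makes the aqueous eluate more basic than a water rinse, although its effect on enantiomeric excess is unmeasured. Precursor design appears far more influential. Expect roughly 70–80% excess from an N-Boc tert-butyl ester, and over 99% from an N-trityl tert-butyl ester even with hydroxide. Make the latter, omit the bicarbonate, and compare precursor and product on a chiral column shown to resolve the racemate.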